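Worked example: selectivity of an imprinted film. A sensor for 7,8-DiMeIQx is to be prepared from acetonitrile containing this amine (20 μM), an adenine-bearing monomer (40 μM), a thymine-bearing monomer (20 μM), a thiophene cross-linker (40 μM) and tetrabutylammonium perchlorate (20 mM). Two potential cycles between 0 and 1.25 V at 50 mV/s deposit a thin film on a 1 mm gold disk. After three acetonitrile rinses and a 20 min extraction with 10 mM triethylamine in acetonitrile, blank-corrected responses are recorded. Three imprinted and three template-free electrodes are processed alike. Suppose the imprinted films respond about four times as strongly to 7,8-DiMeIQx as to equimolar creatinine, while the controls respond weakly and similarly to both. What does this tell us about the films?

Imprinting begins in solution, where the adenine- and thymine-bearing monomers associate with 7,8-DiMeIQx through hydrogen bonding and stacking. Oxidative polymerisation with the cross-linker fixes these groups around the template. Triethylamine then disrupts the hydrogen bonds and helps the template dissolve out, leaving cavities that match its size, shape and binding groups. A template-free film has the same chemical ingredients without this arrangement, so it shows how much response comes from ordinary adsorption.

Is 20 minutes long enough to empty the cavities? Two cycles in such dilute monomer give a thin film with a short escape path. As a rough estimate, even a thickness of 100 nm and a slow diffusion coefficient of 10⁻¹² cm²/s give a diffusion time of about 100 seconds, well within the extraction period. Some tightly held template might remain, but it would occupy the best sites and reduce the response to added 7,8-DiMeIQx. That would tend to understate the preference for the template. The strong blank-corrected response also shows that enough sites are open, so the extraction time does not alter the interpretation.

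The two comparisons can now be read together. The controls respond weakly and about equally to both compounds, so neither the polymer's composition nor the measurement itself appreciably favours 7,8-DiMeIQx. The imprinted films favour it about fourfold, although creatinine is also a nitrogen-rich heterocycle capable of hydrogen bonding. Since the two sets of three electrodes were processed alike, the rise in response ratio from about one to about four is attributable to the template's presence during deposition.

**The films have been successfully imprinted.** They contain accessible recognition sites that give about fourfold selectivity for 7,8-DiMeIQx over creatinine at the concentration tested.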